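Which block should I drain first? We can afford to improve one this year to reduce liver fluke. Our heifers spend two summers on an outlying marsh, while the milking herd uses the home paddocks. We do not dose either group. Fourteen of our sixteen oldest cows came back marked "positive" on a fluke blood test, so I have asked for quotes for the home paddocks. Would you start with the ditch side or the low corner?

Best answer: Hold the quotes, because the fluke may all be coming from the marsh. A few flukes surviving from heifer grazing can apparently keep many undosed cows positive for years. Even fourteen out of sixteen cannot tell you where to dig.

Before turnout, bleed heifers entering their second season, first-lactation cows and your oldest cows. Ask for the ELISA numbers, plot them by age, and add coproantigen tests or egg counts on cow dung. Modest levels that fall with age, with few eggs, point to leftover infection. Levels that remain high, with strong coproantigen and several shedders, suggest adults are being reinfected. A positive dung test alone cannot date infection.

These patterns rest on few herds, so check before spending. Identify seronegative cows going onto the home paddocks, bleed them again at housing, and test their dung in winter. Keep them off other grazing, even when dry.

If they turn positive, work at home is justified. If they stay negative while heifers become infected, spend on the marsh and heifer treatment, and recheck after a very wet year.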